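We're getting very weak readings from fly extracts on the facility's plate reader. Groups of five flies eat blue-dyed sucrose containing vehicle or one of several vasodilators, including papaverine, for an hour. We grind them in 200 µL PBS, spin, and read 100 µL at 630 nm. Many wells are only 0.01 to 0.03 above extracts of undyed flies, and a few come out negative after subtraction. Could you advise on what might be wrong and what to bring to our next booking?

Most likely there is too little dye in the extracts, and the negatives are just noise around the fly background. Bring these to separate the causes:

1. Bring stronger samples. Starve flies for 18 hours with water, feed 1% Brilliant Blue FCF, and grind ten per 200 µL.
2. Include vehicle controls with visibly blue abdomens. If only drug groups read low, the flies are probably eating less of those foods.
3. Prepare matched undyed blanks. Spin everything at 12,000 g for ten minutes, avoid the fatty surface layer, and subtract a 750 nm reading to correct for turbidity.
4. Make twofold dye standards in undyed extract, from 20 down to about 0.3 µg/mL. If visibly blue standards read weakly, check the wavelength and use clear, flat-bottomed plates.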